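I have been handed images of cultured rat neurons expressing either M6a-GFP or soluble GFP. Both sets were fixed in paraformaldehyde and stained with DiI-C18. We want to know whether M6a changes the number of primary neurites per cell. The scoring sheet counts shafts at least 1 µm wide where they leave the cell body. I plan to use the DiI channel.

Could the dye hide anything I need to count? That would worry me with induced membrane tubules only 100–200 nm wide. DiI can fill those poorly and fixation can remove them, so the M6a group would lose the most despite identical handling. But I am counting shafts at least 1 µm wide, at their bases. These survive routine fixation and are clearly outlined by DiI, and a faint tip cannot change their number. I will code the filenames, count in the DiI channel as planned, and compare neurites per cell.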